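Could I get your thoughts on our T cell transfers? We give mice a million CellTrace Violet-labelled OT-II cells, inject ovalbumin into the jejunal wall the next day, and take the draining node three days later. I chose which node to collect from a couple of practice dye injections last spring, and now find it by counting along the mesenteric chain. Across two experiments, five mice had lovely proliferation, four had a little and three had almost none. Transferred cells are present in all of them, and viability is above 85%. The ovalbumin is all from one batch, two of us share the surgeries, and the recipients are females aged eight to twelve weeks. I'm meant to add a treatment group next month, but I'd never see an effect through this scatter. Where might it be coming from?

My best bet is that you're sometimes collecting the wrong node. Mesenteric chains vary between mice, so counting is unreliable, especially if the injection site shifts, as upper and lower jejunum drain to different nodes. OT-II cells enter non-draining nodes too, so their presence doesn't confirm your choice.

In a few mice, inject at a fixed distance from the ligament of Treitz and follow that segment's vessels to its node. At harvest, analyse each node separately. Strong division in a neighbour of your usual pick would settle it. If you remap in spare mice, use Chinese calligraphy ink, which stays more local than blue dyes. Pooling the chain is a fallback, though it dilutes the signal.

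If the whole chain is quiet, suspect leakage or injection into the lumen. Require a persistent bleb, and split your existing results by surgeon and experiment. Fluorescent ovalbumin, checked within a few hours in pilot mice, tests both delivery and drainage.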